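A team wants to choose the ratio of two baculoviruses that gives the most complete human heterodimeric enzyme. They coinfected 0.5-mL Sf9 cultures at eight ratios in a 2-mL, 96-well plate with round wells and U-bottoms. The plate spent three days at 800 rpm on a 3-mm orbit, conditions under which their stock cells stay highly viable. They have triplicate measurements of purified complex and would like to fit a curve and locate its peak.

Each yield reflects both the virus ratio and the conditions in that well. The peak identifies the best ratio only if those conditions are comparable, which requires the cells to remain suspended.

For a small sphere, settling velocity is proportional to diameter squared. Thus v(infected)/v(healthy) ≈ (infected diameter/healthy diameter)², or about 1.6 when cells widen by a quarter. The viability of the stock cells never tested this state.

Mixing is driven by a = (2πN/60)² × d/2, for N in rpm and orbit diameter d in meters. Here that gives 1.1 g, less than half the 2.4 g at the roughly 1,200 rpm this format needs. Infected cells probably collected on the bottom, and curve fitting cannot separate that effect from the ratio.

Repeat the series at 1,200 rpm, using that speed for any plate amplification too. The setting is empirical and narrowly tested, so check swollen cultures for sediment and for upper-liquid counts that rise after resuspension. When neither appears, fit the new yields and confirm the chosen ratio in a flask.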